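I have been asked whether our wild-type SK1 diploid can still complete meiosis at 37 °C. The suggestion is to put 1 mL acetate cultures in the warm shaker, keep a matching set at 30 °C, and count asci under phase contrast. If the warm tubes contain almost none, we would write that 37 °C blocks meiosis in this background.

Nearly empty counts would not justify that sentence. SK1 at 37 °C can be expected to sporulate below ten percent in agitated liquid, yet at least three quarters of its cells sporulate by the plate procedure. I would be blaming meiosis for a limitation of the protocol.

The format probably accounts for the gap, but pregrowth and handling differ too, so I should follow the plate recipe from the start. For each temperature I need an overnight in 5 mL YPD at 30 °C, spun at 2000 rpm for two minutes and resuspended in 450 µL sterile water. That covers three plates at 150 µL each. The medium is 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.

After ten days at temperature, I have three days to scrape quarter lawns into 1 mL water each and count at least 200 cells twice. I will report asci over asci plus unsporulated cells, listing four-spored asci separately. The 30 °C control goes on plates as well, so that temperature is the only difference.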